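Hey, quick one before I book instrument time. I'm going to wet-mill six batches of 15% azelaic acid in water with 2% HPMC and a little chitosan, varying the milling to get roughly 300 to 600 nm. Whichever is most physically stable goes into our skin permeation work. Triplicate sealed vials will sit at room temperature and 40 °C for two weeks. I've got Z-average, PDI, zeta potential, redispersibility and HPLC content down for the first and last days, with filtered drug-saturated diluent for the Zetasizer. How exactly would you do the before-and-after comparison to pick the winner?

The comparison depends on whether the Zetasizer will still be seeing most of the drug. Azelaic acid dissolves in water at roughly 2 mg/mL at room temperature, and more at 40 °C. Against 150 mg/mL total, little solid is lost by dissolution, but that solubility is hundreds of times higher than for many drugs milled to this size.

Ostwald ripening scales with solubility. With ordinary diffusion and interfacial tension values, unprotected 400 nm crystals could coarsen within minutes and reach many micrometres in two weeks. HPMC may slow this greatly, but it would need to do so by several orders of magnitude. Substantial growth is therefore a serious risk, possibly even before the first reading.

Large crystals settle out of the beam or fall outside the useful range of light scattering, leaving residual fines and polymer aggregates to supply a reassuring Z-average. HPLC content would remain unchanged, and a coarse sediment could still redisperse. Zeta potential would not reveal the growth either. Saturated diluent helps, but a thousandfold dilution leaves only 0.15 mg/mL of solid, which a few degrees of warming could dissolve. The smallest change in Z-average could thus pick a badly coarsened batch.

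The winner should instead be chosen by how much drug remains submicron. Immediately after milling and on day fourteen, redisperse each vial identically and measure the volume distribution by laser diffraction, using diluent saturated at the measurement temperature. Check undiluted samples by polarized light microscopy at the same times, since this exposes large crystals without dilution artefacts.

Among batches with acceptable content and redispersibility, choose the one retaining the largest submicron volume fraction across triplicates at room temperature, with D90 and the 40 °C results breaking ties. Treat Z-average as supporting information, and declare no winner if all six are dominated by micrometre crystals.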